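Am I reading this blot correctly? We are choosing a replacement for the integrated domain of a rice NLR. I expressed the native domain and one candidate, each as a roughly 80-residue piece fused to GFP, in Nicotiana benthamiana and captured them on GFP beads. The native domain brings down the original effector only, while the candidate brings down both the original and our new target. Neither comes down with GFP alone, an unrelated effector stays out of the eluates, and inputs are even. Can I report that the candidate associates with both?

Yes, you can report that. An original-effector band becomes ambiguous when the bait is a whole chimeric NLR, because the effector may cling to the parts retained from the parent receptor. That design calls for a receptor with the domain deleted. Your baits consist only of the small domain and GFP, so there is no remaining receptor to supply the contact. Removing the domain from your construct would leave GFP, which you have already tested.

Go ahead with the ordinary interpretation. Repeat the experiment with independent infiltrations, show inputs and eluates together with both negative controls, and write that the candidate domain associates with both effectors in plant extracts. Keep the word "associates", since a host protein can bridge a co-IP. If you need direct binding or affinities, use purified proteins in gel filtration or calorimetry.

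For your selection, treat the original-effector band as a property of this candidate. If you want a domain that associates exclusively with the new target, screen others. Whether either effector activates a finished receptor can be tested once you have built it.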